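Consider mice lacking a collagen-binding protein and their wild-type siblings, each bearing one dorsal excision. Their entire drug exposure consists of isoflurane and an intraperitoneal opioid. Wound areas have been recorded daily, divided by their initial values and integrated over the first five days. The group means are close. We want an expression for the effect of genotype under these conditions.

Write the expected integral as Y = μ + gG + bB + iGB, where G = 1 for mutants, B = 1 for wound-site bupivacaine, and both are otherwise zero. Subtracting wild type from mutant leaves g + iB. Shared bupivacaine therefore cancels b but leaves i, which can hide g if the drug slows wild types more. Evidence for this is mixed, so bupivacaine users should check by adding saline groups.

These mice had no local anaesthetic, so B = 0. The ordinary difference between means estimates g under this regimen. Report it with its confidence interval.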